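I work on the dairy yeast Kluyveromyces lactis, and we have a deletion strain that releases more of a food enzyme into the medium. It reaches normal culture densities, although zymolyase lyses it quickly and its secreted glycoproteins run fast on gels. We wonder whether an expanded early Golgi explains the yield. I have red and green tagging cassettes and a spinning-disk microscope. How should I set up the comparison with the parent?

Most people would tag the Anp1 or Mnn9 homolog, since these are familiar cis-Golgi markers. Both are mannosyltransferase subunits, however, and your strain appears to have a mannosylation problem already. A tag that the parent tolerates could make the mutant unobtainable, however well it grows now. These enzymes also need retrograde transport to remain in the Golgi. If that is impaired, a viable fusion could hide cisternae, and shrinking the tag would not help.

1. Write down the known defects before designing primers. Your rapid lysis and apparently underglycosylated proteins both argue against tagging mannosylation machinery.
2. Remove that entire pathway from consideration, backups included. This is the most important decision. It also excludes Vrg4, which delivers the enzymes' GDP-mannose.
3. Favor an unrelated Golgi protein that has already been tagged in your mutant. Failing that, look for a homolog of Yol107w, a Golgi membrane protein that accepts C-terminal 3×EGFP in the Saccharomyces trafficking mutant ecm9Δ. Sec7 is a useful reference, but it labels the late Golgi.
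4. Transform parent and mutant side by side, including a locus you expect to tolerate tagging, such as SEC7. If the candidate alone fails, and only in the mutant, suspect a genetic interaction and change markers. Distrust rare colonies, which may have suppressors or shortened tags. To establish lethality, tag a heterozygous diploid and dissect tetrads.
5. Identify the labeled compartment by colocalization with Anp1 in the parent, and compare the marker with Sec7 in each strain.
6. Measure whole-cell and punctate fluorescence before interpreting spot number or size. Then put the deleted gene back and see whether the difference disappears.

This precaution rests on thin evidence from a single Saccharomyces deletion, and its frequency elsewhere is unknown. Steps 4 to 6 will tell you whether your chosen marker works in K. lactis.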